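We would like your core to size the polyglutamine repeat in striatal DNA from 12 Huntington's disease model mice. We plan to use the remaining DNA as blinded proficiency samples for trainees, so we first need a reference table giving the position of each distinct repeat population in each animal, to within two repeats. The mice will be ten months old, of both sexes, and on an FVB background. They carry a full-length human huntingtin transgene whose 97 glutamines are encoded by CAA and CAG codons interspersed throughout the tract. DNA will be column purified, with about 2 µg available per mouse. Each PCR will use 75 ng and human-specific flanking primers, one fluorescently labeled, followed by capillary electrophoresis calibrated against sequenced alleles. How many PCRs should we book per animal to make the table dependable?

What would make me need many reactions? Striatum from an older Huntington's model often contains a broad spread of somatically expanded repeats, and bulk PCR can underrepresent the long, rare ones. That would argue for many small-pool reactions.

Does it apply to these mice? Expansion depends on long, uninterrupted CAG runs that form slipped structures. Here CAA codons interrupt the tract throughout, as in BACHD, making it essentially stable. Age, sex and the FVB background can modify an unstable repeat, but should have little to act on here. I expect one population near 97 codons.

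Could the transgene copies differ from each other? They could, but an inherited variant in a small array would be a substantial share of the templates and should appear as its own peak in bulk PCR.

Could the preparation distort the picture? At about 6 pg per diploid genome, each reaction samples 75,000 / 6 = 12,500 genomes, so sampling error is negligible. The tract is only 97 × 3 = 291 bases, far shorter than column-purified fragments. Human-specific primers exclude the mouse gene, and the interruptions also suppress polymerase stutter.

Could the label or the sequence shift the apparent size? Both affect electrophoretic mobility, but calibration against sequenced alleles run the same way corrects for that. The tolerance of 2 × 3 = 6 bases is comfortably wider than capillary sizing error.

How many would I book, then? I would book two ordinary PCRs per animal, the second simply confirming the first, for 12 × 2 = 24 sample reactions. That uses 2 × 75 = 150 ng and leaves about 2,000 − 150 = 1,850 ng per mouse for the trainees. I am highly confident that the table will show a single population at about 97 repeats in every animal.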